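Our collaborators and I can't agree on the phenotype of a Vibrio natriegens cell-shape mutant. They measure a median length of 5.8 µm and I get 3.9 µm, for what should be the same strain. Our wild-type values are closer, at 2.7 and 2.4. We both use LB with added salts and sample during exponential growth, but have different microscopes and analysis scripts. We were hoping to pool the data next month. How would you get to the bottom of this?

My best bet is a real difference in the cultures at sampling, on top of a smaller measurement offset. Your wild types differ by about 12% and your mutants by nearly 50%, so a simple calibration error can't explain both. V. natriegens changes size quickly with growth rate and can leave steady growth at a fairly low OD, and a shape mutant may exaggerate that. Next likeliest is segmentation, with one script splitting long cells at constrictions or discarding them through a size filter. Third is a suppressor or mix-up in one stock.

Start by swapping raw images of both strains and running both scripts on both sets, since that takes only an afternoon. Inspect the outlines, measure about 50 cells by hand, and image a stage micrometer on each microscope. If the gap follows the script, agree on size filters and what counts as one cell. If it follows the images and the calibrations hold, look at the cultures.

For that, exchange frozen stocks and grow both labs' isolates side by side in each lab. Compare actual recipes, since added salts can mean NaCl alone or v2 salts, whose magnesium can partly rescue shape defects. Share one batch of medium, match temperature and shaking, and fill flasks to a tenth of their volume. Dilute overnight cultures at least 1:1,000, sample at OD600 0.1, 0.3 and 0.6, and image within minutes on the same kind of pad. Cross-check your spectrophotometers too. If the gap follows the stock, sequence both and return to the earliest verified vial. If it vanishes, culture or handling was responsible.

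For pooling, collect three independent cultures per lab under the shared protocol, with a few hundred cells each, and use one script. Treat cultures as the replicates and include lab as a factor. If a gap remains, report each lab's effect separately, because normalizing to wild type still leaves you at 2.1-fold versus 1.6-fold.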